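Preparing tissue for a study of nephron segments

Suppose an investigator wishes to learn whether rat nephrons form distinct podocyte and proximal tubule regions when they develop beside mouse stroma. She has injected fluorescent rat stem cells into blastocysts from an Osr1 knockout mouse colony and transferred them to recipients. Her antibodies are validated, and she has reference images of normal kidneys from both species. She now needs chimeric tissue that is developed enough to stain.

Such kidneys arise only in null embryos rich in rat cells, roughly 30–40% or more in the tail. These embryos apparently do not survive beyond E14.5, so waiting for mature nephrons can eliminate every useful specimen. Dissect at E13.5, genotype each host and measure tail chimerism by flow cytometry. Plot kidney number against that percentage to check the threshold, which rests on few embryos. Grow rescued kidneys on filters in DMEM with 10% serum for five to seven days, then assess the segments with WT1, PAX2 and LTL.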